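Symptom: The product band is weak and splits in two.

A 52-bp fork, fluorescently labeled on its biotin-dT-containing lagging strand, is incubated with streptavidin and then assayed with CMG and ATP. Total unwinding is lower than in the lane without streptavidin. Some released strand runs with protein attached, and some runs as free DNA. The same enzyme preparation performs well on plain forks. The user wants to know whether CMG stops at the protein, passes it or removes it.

Likely causes: Both observations can arise before CMG ever reaches the protein. Occupying the biotin site beforehand can cut yield roughly in half, apparently because loading is obstructed. Streptavidin also dissociates spontaneously from standard biotin-dT in duplex DNA, producing free DNA that resembles the result of eviction. Quantifying the existing bands cannot separate these effects from helicase behavior.

Remedy:

1. Replace streptavidin with traptavidin, which releases biotin about ten times more slowly, or remake the fork with a PEG4 spacer.
2. Expose the protein-bound duplex to free biotin without CMG, matching assay time and temperature. Choose another attachment if loss is substantial. Do not test the unannealed oligonucleotide instead, because streptavidin is stable there.
3. Load the helicase while the DNA is still bare. This is the key change for recovering yield. Use about 5 nM fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
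4. Introduce excess traptavidin. Establish a saturating dose and time in a pilot gel shift, beginning with 5–10 minutes.
5. Bring ATP to about 2.5 mM, adding excess biotin simultaneously, and hold at 30°C for 10 minutes.
6. Quench in buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, which prevents DNA from sticking in the wells. Resolve unheated samples on a native gel.

Verification: Compare early, late and no addition of traptavidin. A deficit only with early addition indicates impaired loading. The shifted fraction should match with and without free biotin, and bypass should leave the labeled strand carrying its protein. Moving the obstacle to the leading strand should inhibit strongly.

If inhibition persists: Measure duplex melting with and without the protein, since stabilization can slow CMG. Look for pauses in a single-turnover time course, adding single-stranded competitor together with ATP.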